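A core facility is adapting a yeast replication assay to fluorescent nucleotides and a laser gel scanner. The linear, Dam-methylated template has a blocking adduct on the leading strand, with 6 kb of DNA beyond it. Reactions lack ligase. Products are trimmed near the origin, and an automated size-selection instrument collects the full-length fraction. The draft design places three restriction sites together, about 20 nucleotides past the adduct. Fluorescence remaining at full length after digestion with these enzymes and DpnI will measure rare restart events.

**Question 1. Where should the three sites go, and why?**

They should be staggered from about 20 to 85 nucleotides past the adduct. Lagging-strand daughters can escape cleavage near 20, so clustered sites let them inflate the fluorescence. Reaching farther removes nearly all of them, while re-priming gaps can be long enough to protect every site.

**Question 2. Would cleavage at a site 3 kb downstream prove that a survivor had restarted?**

No, because lagging-strand daughters are also duplex there. Follow the native gel with a denaturing dimension and scan the nascent strands. Restart gives a stalled strand ending at the adduct and a second strand of 6 kb minus the gap, which should be designed to differ clearly in length. Contaminants give Okazaki fragments a few hundred nucleotides long. Both leading strands should disappear with undamaged template or without an essential origin-firing factor.

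**Question 3. Which digest should become the routine assay?**

Compare DpnI plus the nearest one, two and three enzymes, since the suggested distances have only qualitative support from one system. Adopt the shortest window that clears Okazaki fragments and retains both leading strands. Report a lower bound, because gaps ending before the farthest site used are lost.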